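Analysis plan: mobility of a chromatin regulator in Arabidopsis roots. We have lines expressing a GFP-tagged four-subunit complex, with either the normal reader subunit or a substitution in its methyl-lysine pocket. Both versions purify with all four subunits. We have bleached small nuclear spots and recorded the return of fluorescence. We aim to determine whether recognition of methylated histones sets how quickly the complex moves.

The purification shows only that the subunits assemble. An intact mutant can still lose a slow partner, such as RNA polymerase II, and speed up for that reason. We will therefore blot replicate purifications for endogenous partners and compare partner signal per recovered complex with wild type. We will also measure methylated peptide binding and the function that depends on it, because normal mobility says little if the pocket still works. Only a mutant that loses the targeted activity while keeping its other contacts will be used to answer the question.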